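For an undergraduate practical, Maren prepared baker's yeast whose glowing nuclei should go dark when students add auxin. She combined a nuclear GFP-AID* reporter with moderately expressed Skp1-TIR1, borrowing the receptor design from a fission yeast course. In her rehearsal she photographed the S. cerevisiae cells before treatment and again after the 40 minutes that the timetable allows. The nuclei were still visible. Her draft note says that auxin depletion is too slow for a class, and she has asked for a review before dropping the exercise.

That conclusion would blame the whole technique for what may be one slow receptor. Joining Skp1 to TIR1 is meant to ease ligase assembly, and it helps in fission yeast, but it can have the reverse effect on degradation in S. cerevisiae. Expect nuclei to take about two hours to darken with the fusion and about 20 minutes with plain rice TIR1. The fusion's advantage is an almost intact starting signal. Plain TIR1 may leave cells about a third dimmer beforehand, which hardly matters for this lesson.

Maren should rehearse again with plain TIR1 under the same promoter, alongside the fusion and a receptor-free reporter strain. Before treatment, she should subtract background and calculate leak = 1 − F(receptor)/F(no receptor). She should then add 1 mM NAA to all three early log cultures and record F(t)/F(0) every few minutes. The control reveals dimming unrelated to the receptor. If plain TIR1 finishes within 40 minutes, the exercise can stay. The expected times have only a narrow experimental basis, so this rehearsal is necessary.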